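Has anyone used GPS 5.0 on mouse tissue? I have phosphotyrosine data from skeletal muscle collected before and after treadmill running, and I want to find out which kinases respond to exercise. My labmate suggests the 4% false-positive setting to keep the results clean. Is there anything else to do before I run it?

Check first whether 4% lets you tell kinases apart. With human proteins, moving from 15% to 4% makes GPS 5.0 tyrosine substrate lists more alike, even for distant relatives, possibly because well-studied sites dominate the top scores. Mouse needs its own check.

Using known mouse phosphotyrosines, calculate each pair's intersection over union at 15%, 9% and 4%. Choose the setting where the fewest kinases reach about 0.5 with another, provided coverage is adequate, and group those that still do. Suspect study bias if widely catalogued sites collect more kinases at 4%.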